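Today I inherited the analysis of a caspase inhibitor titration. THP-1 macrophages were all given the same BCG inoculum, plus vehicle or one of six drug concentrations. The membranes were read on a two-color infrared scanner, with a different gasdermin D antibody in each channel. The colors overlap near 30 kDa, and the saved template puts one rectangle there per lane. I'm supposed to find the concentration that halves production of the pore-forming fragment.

I should rerun these with an LPS plus nigericin THP-1 lysate on each gel and fit only the band aligned with its fragment, normalized to actin. With mycobacteria in these cells, my rectangle could cover two fragments, and both could light up in both colors. If the extra one responds differently to the drug, my halfway point will be wrong. I'll run 12% gels far enough to split bands 1–2 kDa apart. Only the upper should match, but that rests on sparse evidence, so the control lane gets the final say.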